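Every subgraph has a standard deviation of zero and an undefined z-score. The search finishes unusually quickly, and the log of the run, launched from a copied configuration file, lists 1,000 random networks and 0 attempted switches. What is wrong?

The networks are never being shuffled. With zero attempted switches, all 1,000 "random" networks are copies of your original, so every count equals the observed count and each z-score is zero divided by zero. Skipping the shuffling also helps explain the speed. You can confirm this in the existing output, where every random mean should exactly equal the real count.

Check these causes in order.

1. The copied configuration most likely sets the number of switches to zero, perhaps because it was used for a counting-only run. Look for a setting such as switches per edge, exchanges per edge or exchange attempts. Set it to 100 per edge, or 10 if the network is very large, and make sure any separate attempt limit is positive. If the program expects a total, multiply by your edge count.

2. The setting may not be getting read. A parameter name from another version, a blank value or a command-line override could leave it at zero. If the file looks right but the log disagrees, generate a fresh default configuration and re-enter your paths and options.

3. No edges may be eligible for switching. If the log shows a positive setting but still no attempts, look for inherited options that fix edges or restrict swaps by node or edge type, and check that the loaded edge count is right. A weight column read as an edge type, for example, can leave each edge without a swap partner.

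Test the fix with 10 to 20 random networks. You should see both attempted and accepted switches, and nonzero standard deviations for the common subgraphs. Then rerun all 1,000. A few rare subgraphs may still have undefined z-scores because they never occur in the random networks, so report counts and empirical p-values for those.

Discard the significance results from the failed run, and check the copied file's directedness, subgraph size and mutual-edge settings too, since those can be wrong without any obvious symptom.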